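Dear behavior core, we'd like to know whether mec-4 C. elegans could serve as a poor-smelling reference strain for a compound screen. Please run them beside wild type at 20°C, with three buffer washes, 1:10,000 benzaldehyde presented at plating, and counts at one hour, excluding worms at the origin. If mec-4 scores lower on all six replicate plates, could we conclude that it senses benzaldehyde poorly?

Dear colleagues, your design gives an impaired strain a single deadline chosen for healthy animals. Under such a rule, being delayed and being unable give the same result, however many replicates agree. Sulfonamide-resistant E. coli can be missed this way, because they grow too slowly under the drug to show colonies at the usual two-day reading.

Here, washing leaves mec-4 worms clumped for roughly the first quarter of your hour, while the benzaldehyde evaporates and spreads. We would expect that to depress their score, by an unknown amount, so your conclusion wouldn't follow. With clumping controlled, they can even beat wild type at this dilution.

Excluding the origin does nothing for worms that left it late, so we propose equalizing the start. Both strains would spend 15 minutes on plates without odorant or azide. Once they had separated, we would spot odorant and solvent, followed five minutes later by 1 µL of 1 M azide per spot. After the same interval for all plates, longer than two hours, we would count only the worms trapped at those spots.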